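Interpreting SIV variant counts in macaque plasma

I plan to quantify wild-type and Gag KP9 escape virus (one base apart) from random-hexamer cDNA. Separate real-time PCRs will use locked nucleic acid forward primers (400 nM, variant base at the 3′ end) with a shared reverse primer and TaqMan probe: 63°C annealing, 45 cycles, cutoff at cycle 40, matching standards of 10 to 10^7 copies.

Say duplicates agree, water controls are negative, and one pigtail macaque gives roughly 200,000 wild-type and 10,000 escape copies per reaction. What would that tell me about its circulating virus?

My first question is whether the escape signal could be wild-type cDNA misprimed by the escape primer, since water controls cannot reveal that. To explain all 10,000 copies, wild type would have to register at 5% of its true amount, a delay of only about 4.3 cycles. A locked nucleic acid primer with a discriminating 3′ base typically delays the mismatched template by roughly ten cycles or more. That would give around 200 false copies or fewer, which would matter for a very rare variant but barely changes this count. Running the wild-type standard in the escape reaction would give the exact background.

Could unequal efficiency distort the ratio? Each assay has its own matching standards, both counts lie well inside their range, and random hexamers should copy two RNAs differing by one base almost equally. I see little room for a large bias.

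I would therefore read this as a real mixed population in plasma, with wild type outnumbering the escape variant about 20 to 1. Escape makes up about 5% (10,000 of 210,000) of the two forms measured. One sample cannot tell me whether it is rising or reverting, and copies per millilitre would require the plasma volume and processing factors.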